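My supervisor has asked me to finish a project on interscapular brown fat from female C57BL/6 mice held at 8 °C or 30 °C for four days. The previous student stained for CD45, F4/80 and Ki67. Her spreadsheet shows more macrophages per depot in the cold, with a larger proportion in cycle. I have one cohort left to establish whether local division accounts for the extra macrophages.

Numbers like these come from pooling every leukocyte that binds the F4/80 antibody. After cold, that includes an enlarged population of monocyte-derived dendritic cells, so one cell type could raise the count while another raises Ki67. Suppose dendritic cells were a quarter of my gate and cycled at 30%, with macrophages cycling at 2%. I would read 7.5% plus 1.5%, or 9%, and five-sixths of the signal would be dendritic.

My last cohort must therefore settle identity. Monocyte fate mapping alone would waste it, because both cell types can inherit the label. I will pulse with EdU for two hours on day four, exclude eosinophils and monocytes, and separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ cells. CD11b and CD209a will mark the monocyte-derived subset. Each population gets its own count and labelled fraction, checked by back-gating.

I expect dividing dendritic cells and recruited macrophages, although that picture is inferred from transcripts and some macrophage division remains possible. Unless labelling rises in the separated macrophages, I will not claim they proliferate more.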